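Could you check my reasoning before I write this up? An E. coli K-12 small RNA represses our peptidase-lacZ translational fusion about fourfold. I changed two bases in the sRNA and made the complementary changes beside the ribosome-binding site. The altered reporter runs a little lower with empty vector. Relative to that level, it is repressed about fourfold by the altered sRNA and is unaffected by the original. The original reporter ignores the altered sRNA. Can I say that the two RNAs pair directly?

A hasty review might call this unfinished and send you off to clone more leaders, costing you weeks for a conclusion you already have.

Extra reporters matter when the same sRNA bases also pair at a second place on the message. Repairing one place can then leave the mutant sRNA ineffective, or let the original sRNA go on repressing. Your altered reporter responds fully to the altered sRNA and escapes the original, so changing this one site was enough to switch specificity. The usual reading holds, and you need no further constructs.

For the figure, divide each reporter's activity with empty vector by its activity with each sRNA. Keep the two baselines separate, since your leader edit lowered expression by itself. Plot the four ratios with their biological replicates, and give the basal activities alongside them.

Then state that either mutation alone abolishes repression, that combining them restores it, and that the sRNA therefore represses the fusion by pairing directly at the site you changed.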